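A yeast display library raised and sorted against brain microvessel membranes can give higher recovery on decellularized extracellular matrix than on live target cells, by roughly threefold at the start of panning. The usual irrelevant-clone control on cells does not reveal this. Beating that control shows that the pool binds something in the well, but not whether it prefers cells or matrix.

One untested explanation is that matrix carries over into the membrane preparation. Alternatively, the prepared matrix plate may catch sticky clones on residual dextran sulfate, DNA or debris.

To select cell-surface binders from such a pool, subtract on target-cell matrix in every panning round, starting with the first. To make matrix plates, grow the cells to about 90% confluence, then culture them for 4–6 days with 5% dextran sulfate of about 500 kDa to promote deposition. Decellularize without enzymes and confirm that matrix remains.

Working at 4°C, block a matrix plate and a normally cultured, confluent cell plate for 30 minutes in PBS with 1% BSA. Rock about 0.85 × 10⁶ induced yeast per cm² on the matrix for two hours. Collect unbound yeast with two washes, transfer them immediately to the cells, and rock for two hours. Wash three times and recover the bound yeast.

Each round, track the fraction of applied yeast recovered from each substrate. Recovery can favor cells more than tenfold within three rounds. This procedure has not been compared with late, collagen-only or omitted subtraction, and cell selection alone might explain much of the gain.

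Before skipping subtraction for any pool selected on tissue-derived membranes, apply equal samples in parallel to matrix, live cells and blocked empty wells, in triplicate, alongside an irrelevant clone. If matrix recovery clearly exceeds both controls, subtract. If only cell recovery exceeds them, and staining confirms that matrix survived the washes, pan directly. Any other result is inconclusive, so keep subtracting. This check detects matrix-plate binding without identifying its cause.

The effect is established for immune lamprey receptors applied first to dextran sulfate-treated matrix and then to mouse bEnd.3 brain endothelial cells, conditions that may favor matrix capture. Nanobody libraries and other tissue preparations may also be affected.

Ordinary controls suffice when selecting only on a purified receptor in solution. Skip subtraction if you want matrix binders or if the check clears your pool. Otherwise, subtract from the first panning round.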